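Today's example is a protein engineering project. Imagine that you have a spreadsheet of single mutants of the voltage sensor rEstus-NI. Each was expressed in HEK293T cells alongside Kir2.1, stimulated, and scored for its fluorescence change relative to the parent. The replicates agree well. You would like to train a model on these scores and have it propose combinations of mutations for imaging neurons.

Ask first what the model will learn. Each score mixes the quality of the sensor with its ability to withstand Kir2.1. That channel roughly halves the parent's response and drags its midpoint positive, probably by packing against the voltage-sensing domain. One mutant may lose a sixth of its signal and an equally good one two thirds. Dividing by the parent leaves that difference intact, and your model will faithfully learn it.

So the most valuable thing you can do is collect better training scores. First, pick a gentler channel, such as Kir2.2, and find a DNA dose that gives the resting potential you need.

Second, patch the parent and several mutants, both alone and with that channel, over −120 to +80 mV. Set fluorescence at −120 mV to one. For every cell, fit F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)). Here A is the amplitude, Vh the midpoint and k the slope factor. A nearly flat trace gives untrustworthy parameters.

Third, take ΔF = F(−120) − F(+80), and then loss = 1 − ΔF(with channel)/ΔF(alone). You want little loss, little midpoint movement and an unchanged ranking.

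Fourth, put ΔF on one axis and current density at −120 mV on the other. A scattered, falling relationship suggests interference. Could it just be a bad clamp? Use a nonconducting channel to find out. Kir2.1-V302M passes no current, yet suppresses the sensor just as much.

Once your channel passes, rescore the whole library, including the apparent failures. If only Kir2.1 will work, try rebuilding on the resistant A79W background and verify its curve and kinetics. Any calibration, ratiometric or otherwise, must match the experiment's Kir2.1 level.

Remember that this knowledge rests on overexpression in cell lines. Effects at native channel levels are unmeasured, so clamp your final designs in the neurons themselves.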